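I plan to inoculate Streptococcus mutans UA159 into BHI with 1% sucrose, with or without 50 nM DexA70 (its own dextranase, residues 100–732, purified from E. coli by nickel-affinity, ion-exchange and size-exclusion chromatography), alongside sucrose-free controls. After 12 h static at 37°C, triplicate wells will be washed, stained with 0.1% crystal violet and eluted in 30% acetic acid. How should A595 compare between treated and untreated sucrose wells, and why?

Let's start with what crystal violet needs. It measures material that stays attached through washing and binds a cationic dye, so it works best on firmly adherent bacterial films. S. mutans in sucrose fits that well. Its glucosyltransferases make glucans that glue cells to each other and to the well, and although the culture turns acidic, we wash that medium away before staining.

Does our enzyme have enough to attack? Dextranase cuts alpha-1,6 linkages, while much of the insoluble matrix is alpha-1,3 linked. That could limit its effect on a mature biofilm. Here, though, it is present from inoculation, cutting soluble dextran and the alpha-1,6 stretches of mixed glucans as they form. Those chains serve as acceptors for further synthesis and as ligands for glucan-binding proteins, so we can weaken adhesion without digesting everything. The enzyme also works in mildly acidic conditions, which suits the period when the film is being built.

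Could we instead get less stain because the preparation kills cells or slows growth? It would have to suppress growth substantially over 12 hours in rich medium. Dextranase does not attack peptidoglycan, this is the organism's own enzyme, and 50 nM is only about 3.5 µg/mL of a protein purified over three columns. An inhibitory contaminant is therefore unlikely. Similar turbidity in sucrose-free cultures with and without enzyme would confirm this without interference from glucan clumping.

We should therefore see a clearly lower A595 in treated sucrose wells than in untreated ones, because DexA70 disrupts the developing glucan matrix and more cells leave in the washes. The signal should move towards the low sucrose-free value, though it may stay above it because some alpha-1,3-rich glucan survives. We can reasonably read that drop as reduced sucrose-dependent biofilm formation.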